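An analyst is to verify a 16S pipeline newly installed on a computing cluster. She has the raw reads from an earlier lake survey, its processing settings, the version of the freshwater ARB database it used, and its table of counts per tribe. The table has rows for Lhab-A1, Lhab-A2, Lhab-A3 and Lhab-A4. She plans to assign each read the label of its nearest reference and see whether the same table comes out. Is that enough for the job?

The right procedure follows from how a count gets into the table. Curators group reference sequences and name each group. A pipeline then cleans the reads, finds the nearest reference for each, and copies that reference's label. The entry for tribe T in sample S is thus the number of retained reads from S whose nearest reference is labelled T. It depends on the reads, the processing and the database.

Turning that entry into a genus count takes a further assumption, namely that everything labelled T lies in one genus. For Lhab-A2, in one version of the freshwater ARB database, this is false. The tribe contains LimD, within Limnohabitans, and GKS16, a relative of Polaromonas, so even a perfect match cannot establish the genus. Someone estimating Limnohabitans abundance should report those reads as Comamonadaceae with the tribe label. A workable way for that person to go further is to realign them with the references and neighbouring genera and check which lineage they join in a bootstrapped tree.

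This analyst never makes the further assumption. Her target is a tribe table, and she has the database version that produced it. A read from either lineage that counted as Lhab-A2 before should count as Lhab-A2 again. Reassigning it would create a discrepancy that has nothing to do with the installation.

Her steps are therefore the ordinary ones.

1. Load the original database version with its labels unchanged, so that the references are the same.
2. Process the raw reads with the original settings, so that the same reads should be retained.
3. Give each read its nearest reference's label and tally by tribe and sample.
4. Subtract the earlier table from the new one, cell by cell, and trace any differences through the software and settings.

She should use the labels as given and accept the pipeline when it recovers the earlier table.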